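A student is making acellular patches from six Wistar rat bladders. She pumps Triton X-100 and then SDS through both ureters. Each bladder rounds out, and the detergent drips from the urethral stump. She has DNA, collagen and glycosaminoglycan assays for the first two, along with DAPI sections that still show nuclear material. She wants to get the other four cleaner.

**1. What should she change first?**

She should cut off each apex so that detergent crosses the lumen and drains freely, widening the opening if the bladder swells.

**2. Doesn't filling help detergent penetrate?**

It does not improve cell removal. Expect two to three times more residual DNA, a thinner wall, and loss of much of the collagen and glycosaminoglycan that open drainage preserves.

**3. Why not simply run SDS for longer?**

In filled bladders, that removes little extra DNA and strips more matrix. Evidence is limited, so she should check her opened bladders against native tissue.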